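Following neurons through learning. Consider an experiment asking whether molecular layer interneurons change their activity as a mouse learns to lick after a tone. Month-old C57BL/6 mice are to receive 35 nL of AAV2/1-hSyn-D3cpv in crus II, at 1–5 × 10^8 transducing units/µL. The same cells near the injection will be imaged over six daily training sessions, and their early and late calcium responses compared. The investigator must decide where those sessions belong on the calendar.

A learning experiment requires cells that outlast the training. These interneurons can be imaged from days 3–4 until about day 6, after which their axons bleb and cells die. The customary three-week wait therefore overshoots. Because the damage has been described only visually, the onset of functional decline is uncertain, and deterioration could be mistaken for learning.

Six sessions need more time. Intraperitoneal 15% D-mannitol in PBS, at 30 mL/kg 15 minutes before the virus, combined with window mounting 24 hours later, defers the limit to about day 12.

A pilot fixes the actual deadline. Give two or three mice the working dose and two or three a tenfold dilution. Examine stacks for blebs and cell loss every 2–3 days, from day 3 until three days past the usual endpoint. A dose that stays healthy and bright enough permits ordinary scheduling.

Otherwise, use mannitol and plan backward. A reasonable though unvalidated first attempt is to habituate before surgery and train on days 4–9. Attribute changes to learning only if axons remain intact 2–3 days afterward.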